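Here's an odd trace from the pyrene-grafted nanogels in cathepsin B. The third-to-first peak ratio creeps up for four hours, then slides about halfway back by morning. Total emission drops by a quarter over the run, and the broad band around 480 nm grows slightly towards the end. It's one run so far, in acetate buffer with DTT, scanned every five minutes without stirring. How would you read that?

My tentative reading is early cleavage followed by aggregation. A rising III/I means a less polar environment, so cutting the gel may initially let pyrene-bearing segments cluster. The growing 480 nm band is probably excimer, which fits further clustering, and settling could explain the lost emission. Degradation alone can give a rise and partial fall in pyrene end-labelled poly(ester amide) particles, though your gels may behave differently, and one unstirred run can't establish that the reversal is real.

Bleaching is the main competitor, since you scanned it perhaps 200 times, and photoproducts or a rising background can distort the ratio. Alternatively, the late fall could be real release of pyrene fragments into water. DTT also oxidises and cathepsin B loses activity overnight, so the late changes may not be enzymatic.

If you still have the cuvette, invert it gently and rescan. Recovered intensity points to settling. Also overlay the blank-subtracted raw spectra to check that 480 nm grows in absolute terms.

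Then repeat with gentle stirring, a stopper, steady temperature, fresh DTT and about 1 mM EDTA, scanning every 30 minutes with the shutter closed in between. Include an enzyme-free sample with DTT, an E-64-inhibited sample, and a digest kept dark until morning. A brighter dark sample implicates bleaching, while any change that survives E-64 isn't cathepsin proteolysis. Finish with DLS and a spin filtrate at 0, 4 and 20 hours to separate aggregation from release. If the peak repeats and needs active enzyme, try its timing for comparing rates, but don't take it as completion or convert the ratio to percent degraded.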